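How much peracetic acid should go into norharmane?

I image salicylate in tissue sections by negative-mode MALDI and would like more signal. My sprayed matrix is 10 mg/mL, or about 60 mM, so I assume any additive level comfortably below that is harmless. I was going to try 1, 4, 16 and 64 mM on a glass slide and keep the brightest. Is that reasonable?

Bunch your levels around 5 mM: try 2, 3.5, 5 and 7 mM against plain matrix. Harm starts far below the matrix's molarity. Even 10 mM costs signal and 1 mM barely helps, leaving your series just one promising point.

Use triplicate salicylate spots on tissue, because the response follows crystal quality and glass gives different crystals. Check them with a polarizing microscope, then pick a fine, even coating whose gain beats the scatter. Go lower if undecided. Nobody should promise you the exact peak, as the evidence is thin.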